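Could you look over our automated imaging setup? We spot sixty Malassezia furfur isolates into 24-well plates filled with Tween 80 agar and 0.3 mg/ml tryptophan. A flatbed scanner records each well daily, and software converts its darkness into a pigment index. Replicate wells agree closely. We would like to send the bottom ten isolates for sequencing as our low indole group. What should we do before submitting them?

Change what is in the wells first. A scanner can measure a misleading phenotype very reproducibly. Capable isolates may barely darken on Tween 80 agar at your dose, because their response depends on carbon and inorganic sulfur supply as well as nitrogen. Your bottom ten could therefore include good producers.

Refill with peptone-free mDixon, using 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. Give all sixty isolates 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C. Subtract uninoculated wells, since the base is coloured, and compare with each isolate's zero dose. Measure both colony and agar on days 4 and 8, ranking where the signal is unsaturated.

Next, scan the palest for ten days on a sulfate-containing glucose, salts and lipid base, with no peptone or ammonium. Drop any that darken from the low group. Check the remainder for comparable growth and low indoles by LC-MS before sequencing. Evidence comparing these media is thin, so keep your original scans to see which ranks change.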